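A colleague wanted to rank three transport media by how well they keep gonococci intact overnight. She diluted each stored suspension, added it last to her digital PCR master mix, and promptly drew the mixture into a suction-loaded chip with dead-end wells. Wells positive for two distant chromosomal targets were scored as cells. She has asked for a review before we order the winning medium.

Hold the order. PCR reagents can lyse gonococci in the tube, so this ranking may partly reflect damage done after storage. Adding cells last only shortens their exposure. Repeat the comparison by partly filling the wells with cells diluted in Graver-Wade medium, then loading concentrated PCR mix, then sealing with oil. A cell that bursts now leaves both targets in its own well and still counts. How much this improves on very quick premixing is not established, so run her original preparation alongside, and check against plate counts before choosing a medium.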